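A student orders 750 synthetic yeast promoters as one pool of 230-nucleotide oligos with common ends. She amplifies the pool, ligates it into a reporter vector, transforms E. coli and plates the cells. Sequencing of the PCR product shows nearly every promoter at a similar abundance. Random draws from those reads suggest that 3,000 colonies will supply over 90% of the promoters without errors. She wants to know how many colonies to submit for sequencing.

**1. Should she expect 90% from 3,000 colonies?**

That is her best case. Ligation, transformation and plating can severely skew even a balanced pool of equal-length inserts, so forecasts from PCR reads may run roughly 10 to 45 percentage points high. The evidence for that range is thin, and some pools clone evenly. Until she measures hers, she should allow for recovering only half.

**2. How should she choose the number?**

She should scrape plates carrying far more than 3,000 colonies and sequence their plasmids with minimal amplification, saving other plates from that transformation for picking. Expected recovery after N picks is the average of 1 − (1 − u·p·q)^N over all 750 promoters. Here p is each promoter's frequency in the scrape, or zero if undetected. Individually sequenced pilot clones supply q, the error-free fraction, and u, the fraction of picks that are pure and readable. She chooses the N that reaches her target.

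**3. If the curve flattens too low, will tripling the picks help?**

It will barely help, because extra colonies mostly repeat abundant promoters. She should reclone independently or resynthesize the missing promoters as a smaller pool.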